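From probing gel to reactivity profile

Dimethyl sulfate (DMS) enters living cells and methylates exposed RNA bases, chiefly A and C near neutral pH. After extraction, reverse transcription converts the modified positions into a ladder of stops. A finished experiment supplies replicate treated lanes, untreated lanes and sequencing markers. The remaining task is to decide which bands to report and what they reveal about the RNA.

Report every reproducible band above background, and test reactive uridines for pseudouridine before explaining them by folding. Omit G and U only from the folding restraints. Pseudouridine is read as U during sequencing but seems more susceptible to DMS, so blanket masking can discard evidence of modification. This rests on limited observations that not all laboratories share, and you should confirm it in your material.

The test uses the carbodiimide CMCT, whose adduct on pseudouridine withstands alkali. Expose roughly 30 micrograms of DMS-free total RNA to 0.17 M CMCT for 10 minutes in denaturing urea-bicine-EDTA buffer near pH 9. Precipitate the RNA and hold it for four hours in 50 mM sodium carbonate, 2 mM EDTA, pH 10.4. Both incubations are at 37 °C. Map stops against a control without CMCT.

A uridine detected by both reagents is probably an accessible pseudouridine. One detected by CMCT alone is probably a protected pseudouridine, and one detected by DMS alone may reflect its local environment. A missing DMS band proves neither pairing nor lack of modification.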